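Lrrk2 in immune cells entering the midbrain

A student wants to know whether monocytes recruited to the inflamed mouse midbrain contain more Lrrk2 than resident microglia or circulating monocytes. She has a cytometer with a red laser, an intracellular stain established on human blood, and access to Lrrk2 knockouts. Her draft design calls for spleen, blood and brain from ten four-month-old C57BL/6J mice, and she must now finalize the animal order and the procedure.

Mouse macrophages contain about one-fifth as much LRRK2 as their human counterparts, at least in culture. An antibody that binds both species well may thus fail to distinguish wild-type from knockout mouse cells. Switching clones is unlikely to cure a shortage of target, which makes the animal order her most important decision.

1. Use BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466) as the measurement group. Their macrophages reach roughly human levels. Order knockouts for every run and a few nontransgenic littermates.

2. Establish the assay on spleen. Stain surface markers, fix, permeabilize and titrate Alexa Fluor 647-conjugated c41-2 to best separate transgenic from knockout live CD45-positive, CD11b-positive cells. Separation of transgenics alone places endogenous protein below detection. No separation in either group calls for troubleshooting.

3. Recruit monocytes, since healthy perfused brain has few. One option is bilateral midbrain injection of 10 µg α-synuclein fibrils, with saline controls. At 72 hours, perfuse and digest the midbrain in 1 mg/mL collagenase IV and 20 µg/mL DNase I for 35 minutes at 37°C.

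4. Exclude Ly6G-positive neutrophils and divide CD11b-positive cells into CD45-low microglia and CD45-high infiltrates. Retain Ly6C-negative as well as Ly6C-positive infiltrates, since the negative subset can be richest in Lrrk2.

5. For every population and tissue, calculate specific signal as the transgenic median fluorescence minus the corresponding median from knockouts processed in parallel.

6. Look for clear signal in both infiltrate subsets and little or none in microglia and T cells. Compare infiltrates with the same mouse's blood.

This design rests on limited evidence with a single antibody, so the spleen pilot is essential. Amplified staining might detect endogenous protein, but must first be validated against knockouts. Negative staining does not establish absence. Report transgenic results as overexpression, which may change cell behavior, and immunoblot sorted or cultured cells when native levels are required.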